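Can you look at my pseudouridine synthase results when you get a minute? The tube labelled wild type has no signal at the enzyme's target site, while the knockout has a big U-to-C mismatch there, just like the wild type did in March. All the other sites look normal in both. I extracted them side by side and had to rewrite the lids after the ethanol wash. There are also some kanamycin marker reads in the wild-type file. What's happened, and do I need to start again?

The two samples were almost certainly swapped, most likely when you rewrote the lids, and you probably don't need to start again. The mismatch marks pseudouridine, so it belongs in the wild type, while the kanamycin marker belongs in the knockout. Both are in the opposite sample, and the normal signal elsewhere says the assay worked.

To confirm it, count reads over the deleted part of the synthase gene and the marker in both files. The "wild type" should have the marker and no synthase reads, and the "knockout" should show the reverse. Both in one file would suggest mixing. If coverage is too thin, run RT-PCR for both targets on the leftover RNA. Check the sample sheet too, and colony PCR the source cultures in case the swap happened earlier.

If it's a clean swap, relabel the tubes and samples on the basis of genotype, keep the original files, and record the correction. Re-extract from verified colonies only if they look mixed or the genotype stays unclear. For publication, you'll want an independent replicate anyway.

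Next time, use ethanol-resistant labels on both the lid and the side.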